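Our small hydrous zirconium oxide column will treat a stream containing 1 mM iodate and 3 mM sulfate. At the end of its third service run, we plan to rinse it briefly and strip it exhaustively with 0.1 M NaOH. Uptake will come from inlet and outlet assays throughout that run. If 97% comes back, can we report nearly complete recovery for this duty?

One stripping result is being used to describe a process, so it is fair to ask how the sorbent was filled. Such figures mislead when test and service loadings leave the solute bound differently. With this oxide, concentrated pure iodate leaves an alkali-resistant residue that largely disappears with dilute, sulfate-bearing feed, probably because sulfate blocks the sites involved. That residue can't be transferred between feeds, either as a percentage or per gram.

The error needs two different loadings, however, and you have only one. Your column will have been filled by the stream itself, in normal operation, so whatever concentration and sulfate do is already in the measurement.

Yes, you could report it. Divide iodate released by net iodate bound, and give the result as third-cycle recovery, with the feed composition. It would be just what is expected for such water.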